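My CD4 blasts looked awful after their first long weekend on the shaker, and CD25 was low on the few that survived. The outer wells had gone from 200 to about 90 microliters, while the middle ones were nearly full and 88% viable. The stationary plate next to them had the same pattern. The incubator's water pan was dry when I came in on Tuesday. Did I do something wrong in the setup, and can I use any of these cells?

This was almost certainly evaporation from the dry water pan, and nothing here points to a mistake with the cells or shaker, since the stationary plate did the same thing. Going from 200 to 90 microliters more than doubles the salt concentration, which is enough to kill most T cells and makes the survivors' low CD25 uninterpretable.

Discard the outer wells. The middle ones, at 88% viability, should be fine for further expansion or pilot work. Check their volumes, especially in the second ring, and pool those that lost less than about 10%, keeping shaken and stationary cells separate. Spin them down, reseed at 0.5 to 1 million per mL in fresh medium with your usual IL-2, and check growth and CD25 after a day or two. I'd repeat the experiment for any data you plan to report.

Before the next run, refill the pan with sterile distilled water and add a Friday top-up to your routine. Use only the inner 60 wells, with 200 microliters of sterile PBS in the rest. If the pan dries again quickly, check the door seal and whether the shaker is adding heat. A plate of plain medium, weighed before and after a weekend, will confirm the fix without costing you cells. Do tell anyone sharing the incubator, as their plates may have dried too.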